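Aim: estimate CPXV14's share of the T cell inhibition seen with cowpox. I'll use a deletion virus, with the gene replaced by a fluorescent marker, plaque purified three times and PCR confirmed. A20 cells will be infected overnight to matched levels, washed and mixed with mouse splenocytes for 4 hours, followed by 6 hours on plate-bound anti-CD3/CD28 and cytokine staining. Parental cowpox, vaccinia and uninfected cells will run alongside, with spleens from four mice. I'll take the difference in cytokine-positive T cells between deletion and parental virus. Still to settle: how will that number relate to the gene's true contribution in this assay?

Plate-bound anti-CD3/CD28 activates T cells directly, without requiring peptide presentation by the A20 cells. The assay therefore measures how much exposure to infected cells and their products dampens the response to a fixed stimulus. Comparing deletion and parental virus removes one gene while keeping the rest of the infection the same. Other cowpox immune modulators, including those that reduce MHC class I, are present in both arms, as are general effects of infection and any virus carried over to the splenocytes.

The main question is whether the deletion virus differs in some other way that affects T cells. Poorer infection would mimic lost inhibition, but infection levels are matched. Residual parental virus would shrink the difference, but three plaque purifications and PCR confirmation make meaningful contamination unlikely. An unrelated mutation is possible without a revertant to exclude it, yet it would have to both arise in this clone and alter this particular short assay. That is unlikely in a DNA virus with a proofreading polymerase, and there is little reason to expect the fluorescent marker to affect T cell activation.

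The difference should therefore be a fair estimate of CPXV14's contribution in this assay, in the presence of the other cowpox genes, with no expected systematic bias in either direction.

For each spleen, calculate the percentage of cytokine-positive T cells with the deletion virus minus that with parental virus. To express this as a share, divide by the total inhibition, which is uninfected minus parental. As an illustration, values of 40% for uninfected, 10% for parental and 30% for deletion would assign two thirds of the inhibition to CPXV14. Vaccinia provides a reference for the effect of a related poxvirus infection. Report the mean and spread of the four paired estimates.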